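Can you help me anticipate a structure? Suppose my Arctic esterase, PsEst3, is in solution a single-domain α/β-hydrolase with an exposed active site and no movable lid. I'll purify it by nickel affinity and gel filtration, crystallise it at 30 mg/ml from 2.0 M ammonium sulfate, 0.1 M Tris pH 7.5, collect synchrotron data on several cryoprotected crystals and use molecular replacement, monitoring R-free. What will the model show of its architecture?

The main thing to weigh is whether crystallisation could change the architecture you have in solution. High protein concentration and 2.0 M ammonium sulfate favour packing contacts, and in a lidded lipase these can select an open or closed state. Your enzyme has no lid to move. A different architecture would require something like partial unfolding and domain swapping, which is unlikely in a stabilising salt at pH 7.5. Packing and cooling should affect only surface loops and side chains.

Molecular replacement could also imprint a cap from your search model. That matters mainly at poor resolution. With decent synchrotron data, difference maps and R-free should expose unsupported features, especially if you trim the search model first.

You should therefore see a single-domain α/β-hydrolase with a central, mostly parallel β-sheet flanked by helices and a solvent-exposed active site with no lid over it. Expect the catalytic serine on its sharp nucleophile elbow, beside the histidine, acidic residue and oxyanion hole. A sulfate or cryoprotectant molecule may occupy the pocket, and the tag or a few loops may be disordered, but the model should faithfully represent the solution fold.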